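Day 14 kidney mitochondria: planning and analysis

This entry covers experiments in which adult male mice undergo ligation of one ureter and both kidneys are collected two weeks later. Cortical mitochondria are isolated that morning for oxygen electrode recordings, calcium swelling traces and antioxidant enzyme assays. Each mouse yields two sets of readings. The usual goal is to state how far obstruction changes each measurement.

1. Book time-matched sham-operated mice with every cohort. Contralateral mitochondria can be substantially impaired by day 14, so two similar kidneys may both be abnormal.
2. Handle sham, contralateral and obstructed samples together at equal protein, so that preparation differences do not mimic injury.
3. Report obstructed minus sham as the effect, with its confidence interval, because subtracting the contralateral value removes any shared change.
4. Also give intervals for contralateral minus sham and the paired difference. Do this for every assay, because one normal readout does not vouch for another.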